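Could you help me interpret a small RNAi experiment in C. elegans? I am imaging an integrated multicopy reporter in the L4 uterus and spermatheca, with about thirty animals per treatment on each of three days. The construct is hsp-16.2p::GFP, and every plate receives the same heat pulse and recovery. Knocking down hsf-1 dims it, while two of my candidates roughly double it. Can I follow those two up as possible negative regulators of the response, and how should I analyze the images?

Normalize each animal to its own day's controls: subtract background, then divide by the mean background-subtracted intensity of empty-vector worms given the same heat pulse. Induction is sensitive to temperature and timing, so this comparison matters most.

You can then read the direction normally. Brightening in these organs is ambiguous with the Wnt reporter POPTOP, whose synthetic TCF sites can give more signal as nuclear POP-1 rises, even when the activator LIT-1 is lost. That behavior varies between labs, and you would check it with a lit-1 mutant if you used that strain. Your construct uses a heat-shock promoter driven by HSF-1, so you have no need for POP-1 imaging or seam cell counts.

Use identical exposures, confirm that no pixels are saturated, and outline the same region in stage-matched animals. Treat the three days as your replicates, and set the hit threshold from control variation. If both candidates consistently exceed it, pursue them as possible negative regulators, beginning with a nonoverlapping RNAi fragment or a mutant allele.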